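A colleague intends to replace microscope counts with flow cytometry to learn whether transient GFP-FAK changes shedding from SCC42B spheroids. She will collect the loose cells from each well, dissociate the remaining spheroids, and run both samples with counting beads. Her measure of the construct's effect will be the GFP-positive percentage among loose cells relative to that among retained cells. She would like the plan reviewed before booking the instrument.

The plan needs a separate baseline. In this line, GFP-FAK transfection increases shedding, but mostly of GFP-negative cells. The loose sample will therefore be depleted of green cells, wrongly suggesting that the construct prevents detachment.

Add GFP-only wells to every transfection, matching spheroid size and transfection efficiency. From bead-corrected totals, compute loose/(loose + retained) for all cells and for each of the positive and negative gates. Subtract the corresponding GFP-only value within each independent transfection. Book the instrument with those wells included, and make the all-cell difference the primary result.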